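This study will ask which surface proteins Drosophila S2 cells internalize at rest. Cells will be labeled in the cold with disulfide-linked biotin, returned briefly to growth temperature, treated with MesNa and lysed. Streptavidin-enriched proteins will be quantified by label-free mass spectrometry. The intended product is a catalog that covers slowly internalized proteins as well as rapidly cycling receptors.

**Rationale.** Capture alone will not establish internalization, because surface label that escapes stripping is captured too. Slow proteins are most affected. The amount escaping varies among laboratories and will be measured here.

**Pilot.** Fixed, permeabilized cells will be stained with fluorescent streptavidin for flow cytometry. Readings will be corrected for unlabeled background and divided by the cold, unstripped value. Never-warmed stripped cells will supply r, and the increase in warmed stripped cells will estimate uptake, f. Contamination will be calculated as r(1 − f) / [f + r(1 − f)], also using the lowest uptake of interest.

**Masking.** Unless contamination is negligible throughout, stripped, quenched, intact cells will receive 25 µg/mL free streptavidin for 30 minutes on ice, followed by extensive washing and reductant-free lysis. This removes detectable surface signal in HeLa cells. In S2 cells, we will verify that r drops and f is preserved.

**Reporting.** Masking has not been shown to prevent false identifications beyond subtraction alone. Every batch will include an identically handled, never-warmed control whose peptide areas will be subtracted. Proteins near that background will be left out of the confident catalog.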